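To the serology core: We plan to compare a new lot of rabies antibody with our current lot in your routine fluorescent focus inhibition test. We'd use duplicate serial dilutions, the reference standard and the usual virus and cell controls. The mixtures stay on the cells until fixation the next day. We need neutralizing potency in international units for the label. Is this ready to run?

One addition of antibody followed by an early reading can mislead when protection ebbs and surviving virus resumes growth. In mice, that can mean rebound two to three weeks after dosing and deaths over two months after infection. Reports are mixed, so anyone claiming survival has to check each dosing time over months.

That problem needs time for the antibody to be cleared, and a claim about what happens afterwards. In your wells, antibody remains until fixation ends the infection, and you're reporting only neutralization relative to a standard treated identically. These are the conditions for which the test is established, and the next-day count is the right measurement. Send both lots, and we'll run it as written.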